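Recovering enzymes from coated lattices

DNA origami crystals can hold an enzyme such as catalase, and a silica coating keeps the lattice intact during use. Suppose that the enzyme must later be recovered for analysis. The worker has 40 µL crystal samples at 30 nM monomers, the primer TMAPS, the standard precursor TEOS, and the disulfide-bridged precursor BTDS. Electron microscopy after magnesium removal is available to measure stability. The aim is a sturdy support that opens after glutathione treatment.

The usual approach is to mix a little TEOS for strength with plenty of BTDS for cleavability, but that little TEOS can make the whole support resistant to glutathione. It probably condenses into a protective network ahead of the bulkier BTDS, leaving the lattice locked together.

Use no TEOS, and offset the slower growth with a generous BTDS dose. Shake each sample for 30 minutes at 4°C with 0.75 µL of TMAPS diluted 1:9 in methanol. Add about 1.9 µL of undiluted BTDS, warm stepwise to room temperature over roughly eight hours, and shake overnight. Extend dose and time if the lattice remains unprotected.

To open the support, apply fresh 10 mM glutathione for three hours, wash, and incubate in magnesium-free Tris-acetate-EDTA for at least three hours. Much of the silicon may remain after reduction even though protection is gone.

Findings on blends are sparse and inconsistent across laboratories. Confirm by microscopy that reduced BTDS and bare crystals collapse while unreduced and TEOS-coated crystals persist, and check enzyme activity separately.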